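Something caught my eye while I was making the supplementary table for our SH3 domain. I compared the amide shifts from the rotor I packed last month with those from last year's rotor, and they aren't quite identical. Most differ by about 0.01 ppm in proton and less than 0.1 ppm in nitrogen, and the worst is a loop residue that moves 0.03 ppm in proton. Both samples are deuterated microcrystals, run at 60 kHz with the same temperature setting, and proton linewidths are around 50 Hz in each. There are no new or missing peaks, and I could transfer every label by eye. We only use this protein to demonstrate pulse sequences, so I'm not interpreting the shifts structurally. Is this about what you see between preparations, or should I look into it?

Yes, that is normal agreement between preparations, and I wouldn't look into it. Your 50 Hz linewidth corresponds to 0.05 to 0.08 ppm at 600 to 1000 MHz, so even the worst residue has moved only about half a linewidth. Small differences in hydration, pH or actual sample temperature easily do that, especially in a loop. A different crystal form or a degraded sample would usually give larger changes, or new or missing peaks.

For the table, use the shifts from the rotor that produced the spectra you show, and state its conditions and referencing. If both appear, add a footnote saying that the preparations typically agree to about 0.01 ppm in proton and within 0.1 ppm in nitrogen.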